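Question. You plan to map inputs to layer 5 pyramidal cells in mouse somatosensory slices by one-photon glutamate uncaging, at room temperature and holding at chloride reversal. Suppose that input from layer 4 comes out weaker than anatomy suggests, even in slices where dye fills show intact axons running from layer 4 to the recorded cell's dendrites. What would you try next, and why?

Model answer. Severed connections are the obvious worry, but the fills show that the pathway survives in these slices.

A better lead is that the method excites a mixed population and assumes that its members respond independently. If some members react sooner and oppose the rest, a stimulus can cancel part of its own effect. The loss occurs at the source, so improving the detector recovers nothing.

Uncaged glutamate excites parvalbumin (PV) interneurons as well as excitatory cells. The PV cells spike earlier and probably keep some of those cells below threshold. Holding at chloride reversal removes inhibitory current only from the recorded neuron. Standard maps consequently underestimate excitation, by different amounts in different layers, and a substantial projection could be dismissed as minor.

The next experiment is to silence PV cells briefly. Drugs are a poor substitute, because GABA-B blockers spare fast inhibition and GABA-A blockers cause epileptiform activity. Inject PV-Cre mice with Cre-dependent halorhodopsin virus, wait 2–4 weeks, and check expression across the grid. Apply 593 nm light from 7 ms before each flash until 60 ms after it, at an intensity that stops labeled PV cells firing. Map each neuron with and without this light, summing EPSCs that begin at 3–25 ms and subtracting the spontaneous contribution. If input was being hidden, the layer 4 response should grow, perhaps by half or more, though evidence on the size is thin. Take the silenced map as the better estimate, and still as a lower bound.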